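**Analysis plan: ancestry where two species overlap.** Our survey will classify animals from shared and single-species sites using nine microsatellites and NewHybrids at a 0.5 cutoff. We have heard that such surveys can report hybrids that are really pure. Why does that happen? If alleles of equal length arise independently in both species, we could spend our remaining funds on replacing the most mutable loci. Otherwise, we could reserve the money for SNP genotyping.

The cause has not been established. Recurrent mutation to the same allele length is one possibility, but too few informative loci, a permissive cutoff or inadequate references could be responsible instead. The effect itself is known from one panel in sister mouse lemurs, where something like one pure animal in ten can be miscalled.

We will therefore reserve the money for SNPs. Replacing loci would stake the budget on an unproven explanation, whereas thousands of SNPs distinguish recent hybrids from pure animals without our having to identify the cause.

Before spending it, we will derive simulated parental, F1, F2 and backcross genotypes from the single-species sites and process them with the survey's settings. Field data will be run in several differently composed sets. The microsatellite result will stand if simulated parentals are seldom flagged, simulated hybrids are detected, and every set gives a hybrid rate well beyond the false one.

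Under any other outcome, we will explore a stricter cutoff, describe the flagged animals as putative hybrids, and use the reserve to genotype them with pure references of both species.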